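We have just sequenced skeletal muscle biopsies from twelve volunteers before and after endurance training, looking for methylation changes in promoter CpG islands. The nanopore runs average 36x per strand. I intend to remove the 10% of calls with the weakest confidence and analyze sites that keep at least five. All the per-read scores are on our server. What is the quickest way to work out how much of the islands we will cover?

Most people would put 90% of mean depth into a Poisson model and predict almost no loss. However, failures cluster at particular sites, apparently mostly unmethylated ones, so around a tenth of island sites could disappear and inflate your methylation averages. That size is uncertain, so count it yourself. Using one genome-wide cutoff, find the island sites with at least five calls before filtering and fewer than five afterwards, then divide by all island sites. Report those already below five separately, and repeat for promoters and GC-content bins.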